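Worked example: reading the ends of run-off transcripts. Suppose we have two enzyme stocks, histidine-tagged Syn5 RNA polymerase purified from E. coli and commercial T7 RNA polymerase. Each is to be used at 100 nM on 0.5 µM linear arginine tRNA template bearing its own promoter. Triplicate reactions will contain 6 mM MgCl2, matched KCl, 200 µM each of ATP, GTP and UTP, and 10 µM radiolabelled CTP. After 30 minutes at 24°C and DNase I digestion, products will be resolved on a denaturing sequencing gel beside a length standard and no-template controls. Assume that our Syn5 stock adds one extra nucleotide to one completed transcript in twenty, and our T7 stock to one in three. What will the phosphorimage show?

Let's check what could separate band intensity from the stated frequencies. The histidine tag might influence nucleotide addition, but one in twenty already describes our tagged stock. Any tag effect is included, and would matter only for claims about untagged Syn5.

The labelled CTP also limits synthesis. With roughly 20–25 cytidines per tRNA, 10 µM supports about 0.4–0.5 µM transcript, or four to five per enzyme. Depletion could leave chains stalled before cytidines, including those of a terminal CCA. These run below full length, however, and our frequencies concern completed transcripts.

Body labelling gives correct and extended transcripts almost equal weight. Even an added C raises a molecule's signal by only about 5%. DNase removes the template, and the denaturing gel should resolve one nucleotide at this size.

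We should see a main band at the expected run-off length, roughly 76 nucleotides, in both sets of lanes. Syn5 will have a faint band one nucleotide longer, carrying about 5% of the pair's signal. T7 will give a clear doublet, with about a third of the signal in the upper band, making it half as intense as the lower. Shorter abortive or stalled products may appear beneath, and the no-template lanes should lack these transcripts.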